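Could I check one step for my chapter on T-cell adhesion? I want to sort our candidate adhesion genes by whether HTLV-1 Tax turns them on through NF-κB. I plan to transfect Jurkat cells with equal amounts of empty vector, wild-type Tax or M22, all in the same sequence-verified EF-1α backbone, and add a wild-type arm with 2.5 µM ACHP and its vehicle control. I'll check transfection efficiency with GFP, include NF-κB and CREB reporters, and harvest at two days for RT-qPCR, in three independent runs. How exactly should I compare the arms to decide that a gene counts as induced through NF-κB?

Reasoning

M22 should lose NF-κB activation while keeping CREB activation, and ACHP blocks IKK, so a gene silenced by both looks like an NF-κB target. That reading assumes the arms contain comparable amounts of Tax. The shared, verified backbone rules out construct differences, and GFP covers delivery, but neither tells me how much Tax protein is present after two days.

Could that differ systematically? M22 might be less stable, which the inhibitor arm would normally cover. But both arms lack NF-κB activity, so if that activity helps Tax accumulate, both would lose Tax together. Some labs see such a loss and others don't. A gene induced through another pathway would then drop twice, and I would mistake the agreement for confirmation. The CREB reporter helps, especially against general drug toxicity, but a sensitive reporter can stay near saturation while an endogenous gene falls. I can't be sure Tax will drop, but the risk is serious enough that I wouldn't classify genes on equal DNA alone.

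I would therefore immunoblot Tax in every run and add a wild-type plasmid titration with vehicle, holding total DNA constant with empty vector. After normalizing to stable reference genes, I would plot each gene's log induction over empty vector against Tax protein, treating the three runs as the replicates. M22 and ACHP can then each be compared with wild type at the same protein level.

A gene counts as induced through NF-κB if wild type reproducibly raises it above empty vector and both M22 and ACHP fall below that protein-matched value, with the NF-κB reporter suppressed and CREB activity comparable. If simply lowering wild-type Tax reproduces the loss, the gene stays unassigned.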